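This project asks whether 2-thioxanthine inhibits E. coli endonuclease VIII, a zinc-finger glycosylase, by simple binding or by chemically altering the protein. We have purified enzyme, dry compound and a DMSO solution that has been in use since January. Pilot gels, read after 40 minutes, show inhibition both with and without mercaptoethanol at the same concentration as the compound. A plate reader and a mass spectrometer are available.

Months in DMSO may have converted some thione into a cysteine-oxidising disulfide. The mercaptoethanol result cannot exclude this, because modest slowing barely shows at a late endpoint.

We will therefore analyse the January solution by LC-MS and test fresh, DMSO-free reduced material in parallel. Each preparation will be assayed alone, with equimolar mercaptoethanol and with fivefold excess TCEP.

The primary outcome will be the zinc release rate. EDTA-free wells at pH 7.5 will hold 5 µM enzyme and 100 µM 4-(2-pyridylazo)resorcinol, read at 500 nm for 60 minutes. Zinc sulfate standards will be run with and without compound. Controls will be solvent, compound without protein, and xanthine. We will fit zinc per enzyme to A(1 − exp(−kt)) and compare k.

We will conclude oxidation if A approaches one, controls stay flat, TCEP protects and non-reducing mass spectrometry shows disulfide formation. Evidence for release at inhibitory doses is thin, so we will measure activity under matched conditions. Concluding non-covalent binding will require no release despite a working zinc-ejector control, recovery on dilution and unchanged protein mass.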